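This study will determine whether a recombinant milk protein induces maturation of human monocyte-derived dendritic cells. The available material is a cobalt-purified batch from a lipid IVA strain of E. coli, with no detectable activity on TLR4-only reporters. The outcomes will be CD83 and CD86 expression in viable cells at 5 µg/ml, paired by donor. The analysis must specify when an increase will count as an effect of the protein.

The obvious analysis compares protein with buffer, but that would also count stimulation by bacterial contaminants acting outside TLR4. We will therefore treat the batch with polymyxin B resin first. Because evidence for this cleanup is limited, we will compare treated and untreated protein at matched concentrations on THP-1 reporters supplemented with TLR4, MD2 and CD14. Sensitivity to synthetic lipopeptide alone will not qualify a line, as it may still miss the contaminants. Maturation will count only if the working dose leaves reporters at baseline and dendritic responses exceed an identically processed empty-vector control.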